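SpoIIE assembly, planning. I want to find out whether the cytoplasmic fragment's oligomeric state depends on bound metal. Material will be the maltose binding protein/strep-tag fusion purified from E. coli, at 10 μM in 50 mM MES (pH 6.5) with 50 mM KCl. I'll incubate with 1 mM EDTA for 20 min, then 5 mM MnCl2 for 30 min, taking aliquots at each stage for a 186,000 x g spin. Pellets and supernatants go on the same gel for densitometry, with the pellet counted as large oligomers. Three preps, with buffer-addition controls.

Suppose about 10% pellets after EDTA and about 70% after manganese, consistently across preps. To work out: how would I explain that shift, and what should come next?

Start with the metal balance. Your 1 mM EDTA is a hundredfold over the protein, ample to capture exchangeable metal. Adding 5 mM manganese saturates it and leaves roughly 4 mM free, enough to fill even fairly weak sites, such as those of SpoIIE's manganese-dependent phosphatase domain. Chelation releases roughly 1 to 2 mM protons, which moves 50 mM MES by less than about 0.1 pH unit, so acidification won't explain the pellet.

The alternative worth weighing is nonspecific aggregation, because a spin can't distinguish clumps from ordered assemblies. It would have to bring down most of an extra 60% of the protein in 30 minutes. Manganese adds only roughly 12 mM to an ionic strength near 85 mM, far from salting out. At pH 6.5, hydroxide precipitation and air oxidation are negligible, and there is no phosphate to precipitate it. Surface bridging is possible, but manganese binds protein surfaces weakly compared with zinc or copper, and a few millimolar is ordinary for this enzyme family. With roughly 1 mg/mL of a soluble fusion, wholesale denaturation is the less likely explanation.

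I'd read the shift as manganese promoting assembly of the cytoplasmic fragment into large oligomers, with about 7 μM sedimenting compared with 1 μM after chelation. Metal binding could favour an assembly-competent conformation or stabilise contacts between subunits, although the spin doesn't locate the site. Small oligomers would mostly stay in the supernatant, so the EDTA sample needn't be monomeric.

Next, add about 10 mM pH-adjusted EDTA after the manganese and spin again. I expect the pellet to fall back towards baseline, which would demonstrate reversibility. Then titrate free manganese, compare magnesium, and run the tag alone alongside. Light scattering or negative-stain electron microscopy would give size and shape, and metal-site mutants would test whether the catalytic site drives assembly.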